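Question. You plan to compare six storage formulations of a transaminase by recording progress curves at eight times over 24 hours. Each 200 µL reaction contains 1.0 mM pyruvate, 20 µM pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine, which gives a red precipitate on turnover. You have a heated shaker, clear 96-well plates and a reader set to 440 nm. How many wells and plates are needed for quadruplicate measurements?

Model answer. The count depends on whether a well can be measured accurately more than once when its signal is a solid. Particles make a liquid opaque and distribute themselves irregularly, so absorbance ceases to be a dependable measure of quantity. Replication reduces random scatter but cannot remove a bias of this sort.

Upright wells would thus give only semi-quantitative curves, erring in an unknown direction, and similar formulations might be misranked. Sacrificing a separate plate at each time would use eight plates without curing the problem.

One plate is enough if it is incubated upside down, because this red product then builds up on an adhesive seal as a transparent layer. Allow 24 wells for the formulations, 20 for five pyruvate standards spanning 0.1–1.0 mM, and 24 for acceptor-free blanks matched to the formulations, making 68. Use fully active enzyme for the standards, and give them about 24 hours to finish.

Apply optically clear PCR film and read the baseline. Shake at 37 °C and 600 rpm with the liquid resting on the adhesive. At all eight times, turn the plate upright, average nine positions per well through the film, and return it inverted. Do not resuspend or reseal, since a new film would discard the deposit and make every subsequent value too low.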